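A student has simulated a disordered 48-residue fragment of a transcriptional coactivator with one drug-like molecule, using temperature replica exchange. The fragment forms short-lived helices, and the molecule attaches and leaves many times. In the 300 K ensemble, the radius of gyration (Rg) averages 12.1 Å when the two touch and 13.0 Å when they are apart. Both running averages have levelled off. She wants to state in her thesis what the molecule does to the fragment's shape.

**1. The usual approach takes the frames without contact as the free protein, but these can be too expanded. Why?**

The ligand may capture compact conformations and leave extended ones behind. The leftover frames are also less well sampled and depend on binding timescales. They can exceed the true ligand-free Rg by around 1 Å even when averages look converged, enough to explain her entire gap. The explanation is tentative, and the offset's size and direction may vary between systems. At full equilibrium in a large box, it should disappear.

**2. How should she measure the change in size?**

She should simulate the fragment alone (apo), with the same force field, box and temperature ladder, for a comparable time. In the 300 K ligand ensemble, she counts a frame as bound if any protein and ligand heavy atoms are within about 6 Å. She then reports ΔRg = Rg(bound) − Rg(apo), with error √(σ²bound + σ²apo) from block averaging. Comparing all frames with apo gives the net effect at her concentration.

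She should also report unbound minus apo. If this rivals 0.9 Å, her original gap is no evidence of compaction, and independent repeats can show whether the mismatch persists. Without the apo run, the ligand's effect remains undetermined.

**3. If ΔRg is within error, has nothing changed?**

Compact helical states can gain population while mean size stays put. She should calculate Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, where x is the window's RMSD from an ideal helix divided by 0.8 Å, and plot F = −RT ln P(Rg, Sα) for apo and bound ensembles. With an Sα threshold just above the main apo minimum and an Rg threshold enclosing the compact basin, she compares compact helical populations and their errors, then varies both thresholds. Any shift remains a force-field prediction until tested experimentally.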